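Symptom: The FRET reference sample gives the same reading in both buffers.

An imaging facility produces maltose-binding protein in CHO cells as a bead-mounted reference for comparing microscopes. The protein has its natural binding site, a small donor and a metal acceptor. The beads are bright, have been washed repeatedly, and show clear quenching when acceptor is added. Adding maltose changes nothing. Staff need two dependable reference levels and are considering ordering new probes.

FRET reports the protein's conformation, whichever ligand produced it. A protein already closed around something from the host will read closed in both buffers. Wild-type-pocket protein from HEK293T cells can behave this way despite extensive washing and ion exchange, because a different ligand need not leave as readily as maltose. The evidence is limited and the ligand unidentified, so treat this as a possibility to test in CHO material.

1. Compare the present reading with both crystal structures. Include one pair that shortens on closure and one that lengthens. If both look closed and neither responds, suspect an occupied pocket before replacing probes.
2. Remake the constructs with W340A. This is the main remedy, because weakening the pocket lets you obtain open protein. If the native pocket is essential, consider bacterial expression or unfolding and refolding, and apply the same checks.
3. Titrate the labeled mutant. Its maltose Kd is about 280 µM instead of 2 µM. Since occupancy = [L]/(Kd + [L]), use about 10 mM for 97% occupancy. At 1 mM you would reach only 78%.
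4. In each buffer, divide donor fluorescence with acceptor by that without it to obtain Q. Obtain Q₀ likewise from a construct lacking the acceptor site, and calculate E = 1 − Q/Q₀.
5. Accept the sugar-free level as open only when the two pairs move in opposite directions, saturably and by roughly the predicted amounts.
6. Convert to distance with E = 1/[1 + (r/R₀)⁶]. A modestly small change can reflect a spread of distances. In that case, average the equation over a Gaussian with a full width at half maximum of 8 Å and solve for the mean. That width is assumed, so repeat over 6–9 Å. This correction cannot explain an absent response.

Any preparation that already switches fully can be used without mutation.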